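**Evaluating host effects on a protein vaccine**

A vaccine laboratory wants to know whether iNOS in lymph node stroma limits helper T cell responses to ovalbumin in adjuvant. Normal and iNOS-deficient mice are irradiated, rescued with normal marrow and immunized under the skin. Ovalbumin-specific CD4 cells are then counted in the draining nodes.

These recipients combine irradiation with iNOS deficiency. Limited evidence suggests that this pairing can stop inflamed nodes from trapping lymphocytes, although intact knockouts trap normally. Scarce precursors could then make an inhibitory gene look helpful. For each chimera type, divide geometric mean node cellularity after immunization by that of its own unimmunized controls, and do likewise for unirradiated mice of both genotypes. Specific counts indicate expansion only when swelling is comparable. A ratio near one, where controls enlarge, leaves the stromal question open.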